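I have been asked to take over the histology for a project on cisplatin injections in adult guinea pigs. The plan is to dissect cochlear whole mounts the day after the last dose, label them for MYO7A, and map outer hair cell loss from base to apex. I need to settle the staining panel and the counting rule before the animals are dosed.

My counts will come from antibody signal, so a gap could be a missing cell or an unstained one. In neonatal mouse cochlear explants, high-dose cisplatin nearly erases MYO7A while the hair cells remain. Whether that happens in adult guinea pigs is unsettled, so I will treat gaps as ambiguous. I will count identical treated and control fields by MYO7A and by phalloidin plus intact nuclei. Agreement clears MYO7A for this regimen. If treated ears give higher structural counts, I will map those and confirm in animals allowed a drug-free interval.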